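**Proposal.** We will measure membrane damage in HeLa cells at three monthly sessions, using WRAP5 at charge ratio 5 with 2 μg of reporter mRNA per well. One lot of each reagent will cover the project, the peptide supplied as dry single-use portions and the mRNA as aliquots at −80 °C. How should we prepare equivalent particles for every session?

**Review.** Drawing on one supply for months raises the question of whether it will change while it waits. Some vaccine proteins that last well in buffer deteriorate within days when kept warm with an adjuvant, for unknown reasons.

WRAP5 particles have their own drift. After a month or more at 4 °C, they tend to injure membranes much less while still expressing, probably because free peptide declines. That would make later sessions look milder, but it requires peptide and mRNA to be stored as a mixture. Yours wait in separate tubes, one dry and one frozen, so there are no particles to age.

Mix on each day as usual. Add mRNA to peptide, at 3 nmol per μg, in equal volumes of 5% glucose. Leave for 30 minutes, sonicate for five, and transfect.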